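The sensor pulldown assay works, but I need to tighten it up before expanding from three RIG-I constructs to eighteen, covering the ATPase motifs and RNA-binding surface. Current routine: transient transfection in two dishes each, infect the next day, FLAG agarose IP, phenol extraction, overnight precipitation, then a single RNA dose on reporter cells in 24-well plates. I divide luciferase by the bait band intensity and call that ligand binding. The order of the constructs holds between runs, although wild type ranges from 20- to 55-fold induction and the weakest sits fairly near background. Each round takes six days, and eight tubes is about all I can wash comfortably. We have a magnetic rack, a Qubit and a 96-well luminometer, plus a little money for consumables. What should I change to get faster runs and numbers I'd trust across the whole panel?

I'd move to magnetic beads and replace the single dose with a titration. Luciferase saturates, so dividing by band intensity can distort differences. It also measures recovered stimulatory activity rather than binding.

Try one 10 cm dish and 20 to 25 µl magnetic FLAG slurry per construct, washing in strips or a plate with a multichannel. Spend the money on beads, a plate magnet and RNA cleanup columns that retain small RNAs. Dropping overnight precipitation and seeding reporters in advance should get you to four or five days. Validate this on your original three constructs.

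In 96-well plates, test four threefold dilutions in duplicate, dosing by fraction of eluate and starting high enough to see your weakest active construct. Put a standard curve from one large, aliquoted wild-type RNA prep on every plate, and report wild-type equivalents to absorb the daily variation.

Record activity, Qubit RNA yield and bait from an unsaturated blot separately, then calculate activity per bait. Expect RNA from hydrolysis mutants such as E373Q to read near background, probably because they stay trapped on host RNA, while the ATP-binding mutant K270I should resemble wild type. High yield and a raised 28S:18S ratio help distinguish trapping from lost RNA binding. Add viral RNA RT-qPCR on inputs and eluates to support binding claims, and report anything indistinguishable from background as below detection.

Run three independent rounds. If eight tubes remains your limit, use batches of six constructs plus wild type and FLAG-GFP, reshuffled each round, and freeze the RNAs to assay together.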